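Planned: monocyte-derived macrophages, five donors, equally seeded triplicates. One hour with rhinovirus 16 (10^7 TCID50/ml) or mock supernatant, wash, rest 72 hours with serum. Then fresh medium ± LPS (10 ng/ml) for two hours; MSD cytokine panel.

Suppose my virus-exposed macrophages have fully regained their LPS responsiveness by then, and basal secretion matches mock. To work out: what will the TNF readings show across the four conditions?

I'll follow the TNF from the cells that make it. Equal seeding does not guarantee equal numbers three days later, so virus-induced death or detachment could lower the reading even if each survivor responds normally. A twofold drop would require losing roughly half the cells. Rhinovirus 16 replicates poorly in macrophages and is not usually very lytic in them, and two hours of LPS at 10 ng/ml should kill very few. I doubt there will be losses on that scale, although an endpoint cell count would check.

Next I consider where the TNF goes. Anything secreted in response to virus during the rest leaves with the old medium, along with accumulated soluble receptors. After LPS, new TNF is made, cleaved from the membrane and released quickly enough to measure well at two hours. Some remains inside cells, on their surfaces or bound to receptors, but this would distort the comparison only if the retained fraction differed substantially between groups. With responsiveness restored and the same collection and assay steps, I see no reason for that.

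I expect low or near-undetectable TNF in both mock and virus-exposed wells without LPS, and a large, similar rise in both groups with LPS, roughly to hundreds or thousands of pg/ml. Donors may differ considerably in absolute output, but within each donor the ratio of virus-exposed to mock TNF after LPS should be close to one.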